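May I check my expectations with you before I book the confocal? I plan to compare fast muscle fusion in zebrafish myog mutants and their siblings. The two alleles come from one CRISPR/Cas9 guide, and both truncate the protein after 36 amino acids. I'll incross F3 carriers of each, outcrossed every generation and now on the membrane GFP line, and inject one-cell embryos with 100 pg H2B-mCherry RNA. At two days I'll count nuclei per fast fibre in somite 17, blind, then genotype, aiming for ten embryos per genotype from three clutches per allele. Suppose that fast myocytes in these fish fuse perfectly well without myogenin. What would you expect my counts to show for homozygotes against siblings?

Counting nuclei as a measure of fusion relies on fibres that normally become multinucleate, boundaries you can see, and a label that reaches their nuclei. Zebrafish fast muscle at two days meets those requirements. The superficial slow fibres are mononucleate at this stage, but they run parallel to the body axis and are readily distinguished from the deeper, oblique fast fibres. Membrane GFP lets you assign nuclei to individual fibres through the stack, even if mutant fibres are thinner.

Injected RNA does get diluted and can be unevenly distributed, so you could miss dim nuclei. However, H2B-mCherry is stable in chromatin, muscle nuclei have stopped dividing, and 100 pg at the one-cell stage should still be readable at two days. To create a false defect, labelling would have to fail preferentially in homozygotes. There is little reason for that when you inject and score before genotyping.

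I also considered an off-target Cas9 mutation, since two alleles from one guide could share one. It would have to impair fusion, survive repeated outcrossing and track with myog homozygosity. An unlinked mutation has an even chance of being lost along each line of descent per outcross, and any survivor would segregate independently of myog, affecting siblings too. A closely linked mutation could persist, but having one that disrupts fusion on both mutant chromosomes is very unlikely.

If fusion doesn't need myogenin, I would expect homozygotes and siblings to show essentially the same counts for both alleles. Most fast fibres should be multinucleate, with roughly two to four nuclei each, and the distributions should overlap, with no excess of mononucleate fibres in the mutants. Any reduction in fibre size would be a separate finding about growth. I would book the confocal and go ahead as planned.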